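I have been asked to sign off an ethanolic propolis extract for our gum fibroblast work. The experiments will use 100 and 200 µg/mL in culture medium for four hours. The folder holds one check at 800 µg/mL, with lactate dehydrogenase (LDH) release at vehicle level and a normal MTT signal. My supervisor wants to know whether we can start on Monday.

I can't sign yet. Resinous constituents might precipitate at 800 but stay dissolved and damage membranes at 100, and early MTT can miss that. I'll run twofold dilutions from 800 to 12.5 µg/mL for four hours, keeping ethanol constant, and calculate release as 100 × (treated − vehicle) / (full lysis − vehicle). I'll accept only tested doses below the first that exceeds 10%, distrusting any recovery higher up. I'll also read cell-free mixtures' absorbance before and after spinning, since a percentage loss that grows with dose indicates precipitation. Propolis may behave normally, but one dose can't tell me.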